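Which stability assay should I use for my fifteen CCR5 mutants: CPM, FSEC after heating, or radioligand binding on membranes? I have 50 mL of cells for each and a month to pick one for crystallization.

Use FSEC after heating. It tests survival in detergent, which crystallization demands, and needs no purification if you have a GFP fusion or a fluorescent His tag probe.

1. In week one, solubilize small aliquots in 1% DDM with 0.2% CHS and your crystallization ligand, such as maraviroc. Find the parent's melting temperature using ten minute incubations.
2. In week two, run all fifteen unheated and about five degrees above that temperature, ranking by peak retention, shape and yield.
3. Spend the remaining fortnight purifying the best three and confirming by SEC and CPM. Start those cultures early.

CPM needs purified protein, so it suits the finalists. Membrane binding can hide instability in detergent, but if FSEC isn't possible, radioligand binding on solubilized, heated samples is a good substitute.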